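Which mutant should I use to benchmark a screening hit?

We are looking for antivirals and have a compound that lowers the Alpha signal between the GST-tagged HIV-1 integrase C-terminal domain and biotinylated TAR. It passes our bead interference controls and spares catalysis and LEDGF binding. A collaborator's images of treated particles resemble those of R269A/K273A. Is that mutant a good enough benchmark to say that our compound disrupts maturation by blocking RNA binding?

The resemblance cannot establish that mechanism. The residues that bind TAR also bind the Rpt1 domain of host INI1/SMARCB1, and R269A/K273A impairs both interactions similarly. Switching to K264A/K266A will not help, since its isolated domain also loses both. Your compound may cover the same surface, which catalysis and LEDGF assays would miss.

Add an INI1 assay alongside your TAR assay. Use His-SUMO-tagged INI1 residues 183–304, because 183–265 binds poorly. Choose subsaturating concentrations and about 100 mM NaCl, since high salt preferentially weakens RNA binding. Include W235F, which keeps both interactions, and W235E, which loses both. Repeat your interference controls with the new beads.

For each partner, calculate (test − background)/(untreated wild type − background), both for the mutant and across compound doses. Confirm the pattern by pull-down with full-length integrase.

If the compound reduces RNA binding at doses that leave INI1 binding within replicate variation of untreated wild type, it is more selective than your benchmark. If both fall, report that it inhibits both interactions and leave the cause of the maturation defect open.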